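Read a binding test hastily, and you may declare a damaged interaction intact. A fragment of the cell protein Alix grips its partner, Gag, in two places. A mutation breaks one grip, yet the proteins still come out of an extract together because the other holds. Any test satisfied by either of two routes can conceal the loss of one.

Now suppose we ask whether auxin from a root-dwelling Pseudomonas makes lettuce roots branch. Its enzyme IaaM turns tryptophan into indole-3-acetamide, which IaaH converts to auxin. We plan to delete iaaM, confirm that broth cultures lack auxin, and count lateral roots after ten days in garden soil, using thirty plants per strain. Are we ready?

Our count responds to auxin however it was made, so a substitute supply could hide the deletion. The bacterium's own intermediate is the broken grip. Intermediate from roots or neighbours, if available, is the one that holds. Branching might persist, and we would wrongly dismiss bacterial auxin.

We don't know that this happens here, but an early deletion and clean broth cannot exclude it. Unlike Alix's separate contacts, these routes converge, so also delete iaaH in frame and compare all three strains in soil. Grow each with and without a harmless dose of indole-3-acetamide, include solvent and cell-free controls, and measure auxin. If only the iaaH deletion reduces branching, and feeding rescues the iaaM mutant but not the iaaH mutant, the bacterium is probably finishing borrowed precursor.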